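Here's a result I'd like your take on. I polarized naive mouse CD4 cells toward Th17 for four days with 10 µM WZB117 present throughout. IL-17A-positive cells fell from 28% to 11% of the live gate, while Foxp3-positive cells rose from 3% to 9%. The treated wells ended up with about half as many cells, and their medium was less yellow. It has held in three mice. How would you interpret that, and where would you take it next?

Reduced glycolysis could shift differentiation away from Th17 and toward Foxp3 expression, as 2-deoxyglucose does, but so could impaired respiration. In activated human CD4 cells, 10 µM WZB117 can lower oxygen consumption without fully blocking glycolysis. Evidence for this is mixed, so check your mouse cells.

Slower division could also lower IL-17A, and fewer cells alone could explain the medium color. Tripling the Foxp3 frequency in half as many cells is only a 1.5-fold gain in number, so selective survival or growth may contribute.

Next, I'd titrate WZB117 from 1 to 100 µM against matched DMSO, measuring oxygen consumption and acidification together. Inject it in glucose-free medium with glutamine, then add glucose. Respiration falling before glucose indicates an off-target effect. There may be no selective dose.

Repeat cultures at 1, 3 and 10 µM with CellTrace Violet, viability dye and absolute counts. Compare IL-17A, RORγt and Foxp3 within each division peak. A shift at matched divisions would support altered differentiation.

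Measure lactate per cell over four hours in fresh medium. Test glucose dependence with withdrawal and add-back, Glut1 deletion or similarly screened BAY-876, and test suppression before calling these cells Tregs.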